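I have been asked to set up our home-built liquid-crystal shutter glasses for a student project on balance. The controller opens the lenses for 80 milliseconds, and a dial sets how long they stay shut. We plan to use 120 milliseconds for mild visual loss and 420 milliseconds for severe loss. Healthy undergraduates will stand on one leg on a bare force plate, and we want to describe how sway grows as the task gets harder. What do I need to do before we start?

Before anything else, I need to pilot both dial positions in both orders and see whether the longer closure really is harder. With commercial strobe goggles that also lengthen only the opaque phase, a higher setting can fail to produce more sway in young adults on one leg on a firm surface. That pattern comes from running the lower setting first, at timings different from ours, so for our glasses it is a risk to check.

The arithmetic carries over exactly. With times in seconds, the occluded fraction is opaque / (clear + opaque), and frequency is 1 / (clear + opaque). Our "mild" position gives 60% occlusion at 5 Hz, and our "severe" one gives 84% at 2 Hz. Turning the dial blocks more vision and slows the flicker, so I could never credit a difference to occlusion alone. I will report both numbers.

Nobody knows why the extra sway can fail to appear. Fast flicker might be destabilizing, the added darkness might remove little useful information, or practice might flatter the second condition.

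My pilot will use the same sort of students and the same stance. Half will start at 120 milliseconds and half at 420, with a spotter, and all will do eyes-open and eyes-closed trials. I will compare sway velocity and count failures, since dropping failed attempts may hide the worst sway and repeating them adds practice and fatigue.

If whichever position comes first is worse, I will add familiarization. If 420 is otherwise no harder, I will try milder settings or steady dimming, though neither is a proven fix.

In the main project, I will counterbalance the order, treat the positions as categories, and calculate 100 × (shutter velocity − eyes-open velocity) / eyes-open velocity for each person.

We will write "mild" and "severe" only if 420 is reliably harder in both orders. Otherwise, we will keep one dial position and grade the task with progressively softer foam.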